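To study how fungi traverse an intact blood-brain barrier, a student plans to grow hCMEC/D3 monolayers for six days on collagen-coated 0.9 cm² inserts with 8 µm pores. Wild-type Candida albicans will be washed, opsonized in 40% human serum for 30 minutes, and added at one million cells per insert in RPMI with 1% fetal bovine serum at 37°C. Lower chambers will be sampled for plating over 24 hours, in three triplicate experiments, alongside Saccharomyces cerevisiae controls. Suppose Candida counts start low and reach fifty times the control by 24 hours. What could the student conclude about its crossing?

The obvious reading is that Candida crosses an intact barrier far more efficiently than Saccharomyces. That requires the monolayer to survive the assay, however. An insert this size holds roughly 100,000 endothelial cells, giving about ten fungi per cell. In RPMI with serum at 37°C, Candida forms invasive hyphae within a few hours, and this dose is likely to cause extensive damage well before 24 hours. Fungi could then pass through exposed 8 µm pores, producing just this late rise. Saccharomyces causes little injury, so it does not control for that route. Growth in the lower chamber could further inflate the counts.

The student should measure fluorescent dextran permeability, LDH release and junction staining over time in infected and uninfected inserts, then use a dose and sampling window in which the barrier holds.

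As planned, the experiment shows only that more viable Candida accumulates below the insert. It cannot establish crossing of an intact barrier, and damage followed by passage and growth is the likelier explanation.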